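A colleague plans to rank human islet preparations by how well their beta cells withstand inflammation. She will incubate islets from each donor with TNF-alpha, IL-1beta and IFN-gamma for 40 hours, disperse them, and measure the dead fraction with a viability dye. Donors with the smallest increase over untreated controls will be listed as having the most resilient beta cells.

That ranking could partly reflect other cells. In mouse islets, 40 hours with these cytokines can kill about half the cells, with non-beta cells among the casualties. How the loss divides in human islets at her doses is something she must check.

She should collect shed cells along with matched portions of islets, add intracellular insulin staining after a fixable viability dye, and quantify survivors with counting beads. For each donor, she then divides treated by untreated living counts, separately for insulin-positive and insulin-negative cells. Rank donors on the beta-cell ratio, and report the other beside it.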